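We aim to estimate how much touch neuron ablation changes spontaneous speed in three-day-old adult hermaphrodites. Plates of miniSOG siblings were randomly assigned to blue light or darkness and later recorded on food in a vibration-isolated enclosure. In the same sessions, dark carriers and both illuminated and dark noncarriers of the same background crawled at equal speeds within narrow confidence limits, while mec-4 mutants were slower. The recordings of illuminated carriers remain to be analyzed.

The primary estimate will be mean speed in illuminated carriers minus mean speed in their dark siblings.

This contrast understates a neuronal contribution when the uninduced transgene has already slowed the controls. Such impairment appears inconsistently across laboratories, so it should be checked against noncarriers for any new line. Here, dark carriers move normally at the relevant age and in the same sessions. Illumination alone leaves speed unchanged, and the mutants show that slowing is detectable. The siblings are therefore valid controls, and no further strains or corrections are required.

We will average speed for each worm and fit a mixed model with illumination and recording day as fixed effects and plate as a random effect. The plate term is needed because treatment was assigned to whole plates. We will report the difference with its 95% confidence interval.

A reduction will be read as evidence that touch neurons promote crawling. A narrow interval around zero will count as an informative null for these conditions, whereas a wide one will be described as imprecise.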